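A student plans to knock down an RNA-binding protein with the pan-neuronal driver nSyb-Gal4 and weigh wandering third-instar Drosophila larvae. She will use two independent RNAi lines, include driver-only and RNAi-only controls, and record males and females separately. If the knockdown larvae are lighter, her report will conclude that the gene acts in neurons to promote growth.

**1. When can a larval size phenotype be credited to the wrong neurons?**

This happens when a driver's name is taken as the identity of the responsible cells. In third instars, the characterised VGAT-Gal4 and Gad1-Gal4 lines each overlap only partly with GABA staining, and only VGAT-Gal4 includes the growth-regulating insulin-producing cells (IPCs). Light larvae from both crosses therefore establish neither a GABAergic requirement nor a shared site of action.

**2. Would an effect arising in the IPCs undermine this student's conclusion?**

No. Her driver is pan-neuronal, and her claim is simply that the gene acts in neurons. IPCs are neurons, as are the GABA-positive cells and the other candidates within her driver's pattern. The sentence stays true whichever of them contributes.

**3. What should she do before writing that conclusion?**

She should run the experiment as designed, matching food, crowding, temperature and stage, and comparing each knockdown with both controls within each sex. No separate IPC experiment is needed. If both RNAi lines reduce mass, she should report that the gene acts in neurons to promote growth.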